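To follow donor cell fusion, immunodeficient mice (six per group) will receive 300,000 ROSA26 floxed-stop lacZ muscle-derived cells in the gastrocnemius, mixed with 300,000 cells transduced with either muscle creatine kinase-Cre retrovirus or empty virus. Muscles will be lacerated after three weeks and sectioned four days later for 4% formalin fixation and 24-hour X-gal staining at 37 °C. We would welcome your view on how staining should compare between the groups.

Let's start with what makes a cell blue. Cre and the reporter begin in separate cells, so we need them to share cytoplasm, with the creatine kinase promoter switched on by differentiation. Even if only a few percent of the cells survive, we have thousands of each kind, and a fibre incorporating several donor nuclei will probably get both. Fusion and recombination take days, so three weeks is ample.

Could the stop cassette leak? We would need enough read-through to rival a fully activated locus, whereas the ROSA26 stop is very tight. The empty-virus group carries the same reporter cells and would expose any leak, so this is unlikely to mislead us.

We also have macrophages arriving after laceration, and 24 hours of staining could reveal their lysosomal β-galactosidase. That enzyme prefers acid, so staining at pH 7.5 to 8 should leave only faint specks in both groups. We should also fix the sections for just a few minutes to preserve the bacterial enzyme.

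We therefore expect clear blue fibres around the graft in the Cre group and essentially none with empty virus. That difference reports fusion between the two donor populations, and will miss donor cells that fused only with host fibres.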